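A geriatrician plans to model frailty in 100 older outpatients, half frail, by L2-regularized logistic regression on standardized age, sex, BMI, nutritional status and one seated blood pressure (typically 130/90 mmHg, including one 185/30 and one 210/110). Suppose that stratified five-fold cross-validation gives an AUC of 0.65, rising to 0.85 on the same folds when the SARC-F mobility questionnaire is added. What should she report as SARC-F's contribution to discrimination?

My first worry is those two blood pressures. With rough standard deviations of 20 mmHg systolic and 12 diastolic, 210 is about four deviations high and 30 about five low. The latter deserves a chart check. Could they manufacture a gain of 0.20?

With 50 frail and 50 non-frail patients, each person enters 2% of the pairs that determine AUC. Moving both from completely wrong to completely right would shift it by about 0.04 at most. They could also pull on the blood pressure coefficients during training, but the L2 penalty restrains that, and both models contain the same readings in the same folds. To explain the gain, they would have to wreck an otherwise strong baseline model while sparing the expanded one. I would expect a few hundredths instead. Sampling uncertainty is larger, with a standard error for the difference of roughly 0.05, but still well short of 0.20.

I also wonder about overlap, since SARC-F asks about strength and walking, which feature in most frailty definitions. That makes a large gain plausible and limits claims about predicting future frailty. It doesn't invalidate screening for current frailty, provided the questionnaire wasn't used to assign the labels.

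I would report that adding SARC-F raised cross-validated AUC from 0.65 to 0.85, an absolute gain of 0.20 over age, sex, BMI, nutritional status and blood pressure. She should describe this as internally validated and give a paired bootstrap interval that includes refitting, which I would expect to span roughly 0.10 to 0.30.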